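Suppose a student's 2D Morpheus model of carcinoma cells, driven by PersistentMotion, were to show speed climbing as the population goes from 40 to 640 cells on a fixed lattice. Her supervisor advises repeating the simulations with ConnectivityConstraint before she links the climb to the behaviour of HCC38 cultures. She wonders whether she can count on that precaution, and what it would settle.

Can she rely on the repeat?

Yes, it reveals whether her trend depends on that setting. In such models, speed increases with density without the constraint and decreases with it.

Will it make her model match HCC38?

No. Those cells become faster and more persistent when crowded, which constrained PersistentMotion does not reproduce.

What should she do?

She should rerun every population size with only the constraint added, confirming that single cells still migrate. She should keep the climb if it survives, and report it as dependent on connectivity if it vanishes.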